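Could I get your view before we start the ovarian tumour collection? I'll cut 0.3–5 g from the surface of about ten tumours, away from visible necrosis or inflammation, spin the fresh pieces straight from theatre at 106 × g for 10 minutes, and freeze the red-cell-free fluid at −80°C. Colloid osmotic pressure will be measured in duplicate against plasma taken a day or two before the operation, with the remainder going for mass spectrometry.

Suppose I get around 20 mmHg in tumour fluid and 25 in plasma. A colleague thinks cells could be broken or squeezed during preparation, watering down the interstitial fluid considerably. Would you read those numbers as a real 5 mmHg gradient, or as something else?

My first reading is that it's a real gradient. Tumour vessels leak protein and lymphatic drainage is poor, so I'd expect interstitial colloid osmotic pressure to be high but still below plasma. A value of 80% of plasma fits that well.

What would it take for your colleague to be right? If the interstitial fluid really matched plasma, getting from 25 down to 20 mmHg would need roughly 15–20% of your sample to be added protein-free fluid.

Could the spin squeeze out that much? At 106 × g, a piece of tissue half a centimetre to a centimetre deep sees roughly 40–80 mmHg at its base. That can move fluid through the extracellular spaces, but cells hold their water with solutes worth over 5,000 mmHg of osmotic pressure. Losing only about 1% of their water would balance the load, which amounts to a few per cent dilution of the interstitial fluid at most, or around 1 mmHg.

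Then there's breakage. This is the sort of force used to pellet cells gently and keep them alive, so I wouldn't expect it to rupture them. Cutting will damage some, but only a thin layer of a piece this size, and you're avoiding necrotic areas. Broken cells also release protein-rich cytosol, so their contents wouldn't act like added water. You will see some intracellular proteins by mass spectrometry, but a method that sensitive detects them at levels far too low to imply bulk dilution.

Neither route plausibly supplies enough dilute fluid to explain the gap, and 5 mmHg is well beyond the usual scatter of duplicate osmometer readings. I'd read your numbers as a real difference of about 5 mmHg between preoperative plasma and tumour interstitial fluid, and I'd start the collection as planned.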